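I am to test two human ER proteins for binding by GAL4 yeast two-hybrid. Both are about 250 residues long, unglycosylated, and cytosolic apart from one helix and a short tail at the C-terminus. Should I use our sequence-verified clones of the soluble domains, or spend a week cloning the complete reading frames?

The quick option assumes that the discarded ends contribute nothing. Yet regions beside a binding site often steady it or add contacts. Immunologists find that trimming a peptide close to its binding core can weaken T cell stimulation, possibly because the flanks help it stay on the presenting molecule.

My flanks are the membrane anchors, and losing them could make a true pair look negative. For human proteins that is only a suspicion, but tail-anchored plant ER proteins can interact selectively in this assay when intact and fall silent when truncated.

I will spend the week. Full-length proteins with N-terminal GAL4 domains, in both orientations, will be the main test, with an unrelated tail-anchored ER protein as a stickiness control. Running matching anchor deletions alongside should show whether this pair's signal needs the helices.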